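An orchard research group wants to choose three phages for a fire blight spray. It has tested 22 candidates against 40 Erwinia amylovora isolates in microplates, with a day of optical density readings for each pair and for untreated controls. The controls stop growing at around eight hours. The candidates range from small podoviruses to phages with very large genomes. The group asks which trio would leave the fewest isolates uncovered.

An infected culture can follow its control all the way into stationary phase and lyse afterwards. Until the curves separate, their areas are equal, so the coverage credited to a phage depends on when integration ends.

Idealize the control as rising linearly from zero to density K at time T, then staying level. Its area at a later time W is K(W − T/2). If the infected culture abruptly loses a fraction f of its density at time L, between T and W, the missing area is fK(W − L). The infected-to-control area ratio is therefore

R = 1 − f(W − L)/(W − T/2).

Stopping at T gives R = 1 however complete the later lysis. With illustrative values of T = 8, L = 12 and f = 0.75, taking W = 24 gives 0.55. A fast phage that merely postpones growth by six hours gives 14/20, or 0.70. The longer window detects both, which leads to this procedure.

1. Use curves from 200 µL exponential cultures infected at OD600 0.1 with about 0.1 phage per cell and read every 15 minutes.
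2. Compute R from the measured areas over 0–24 hours, using each isolate's own control.
3. Treat R below 0.8 as coverage, provided control variation does not reach that value. Separately, note when the cumulative ratio first passes below 0.8.
4. Sequence candidates, discard temperate ones, and find the trio covering the most isolates, keeping late lysers eligible.
5. Recalculate at T and inspect changed calls for late lysis or regrowth.
6. Verify hits with plated dilutions of purified phage, trying 0.3% top agar if plaques are absent.

Late lysis is documented only narrowly, in Pseudomonas jumbo phages, and step 5 tests for it here. Nothing in the derivation makes 24 hours optimal, so pilot a longer run if curves are still diverging.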